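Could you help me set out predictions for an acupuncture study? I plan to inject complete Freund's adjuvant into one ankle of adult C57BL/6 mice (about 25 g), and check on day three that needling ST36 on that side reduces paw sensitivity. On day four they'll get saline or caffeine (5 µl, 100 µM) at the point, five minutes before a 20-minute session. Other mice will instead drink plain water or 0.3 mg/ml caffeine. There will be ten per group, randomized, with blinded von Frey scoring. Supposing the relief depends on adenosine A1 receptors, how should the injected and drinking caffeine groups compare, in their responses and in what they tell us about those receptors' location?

Both caffeine groups should show reduced or absent acupuncture relief, while the saline and plain-water groups improve. Only the injection tells you where the receptors are, placing them at or near ST36.

Caffeine blocks A1 receptors at concentrations of roughly tens of micromolar. A mouse drinking about 4 ml daily takes in around 1.2 mg, or 50 mg/kg. That reaches peripheral nerves, spinal cord and brain, so blockade could occur at any of them.

Could the injected caffeine also act at a distance? Five microlitres at 100 µM contains just 0.5 nmol, about 0.1 µg. Even fully absorbed into roughly 15 ml of body water, it would give around 30 nM, hundreds of times too little for meaningful blockade. It can reach an effective concentration only near the injection site.

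Loss of relief after injection would therefore indicate a local requirement for adenosine receptors, and loss after drinking would show that oral intake also interferes. Since caffeine blocks several adenosine receptor subtypes, the A1 assignment comes from your starting assumption.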